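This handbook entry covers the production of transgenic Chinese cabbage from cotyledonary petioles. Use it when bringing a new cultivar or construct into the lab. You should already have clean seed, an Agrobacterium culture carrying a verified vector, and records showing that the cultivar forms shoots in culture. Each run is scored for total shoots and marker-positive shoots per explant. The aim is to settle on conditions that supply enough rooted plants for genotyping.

The usual approach is to perfect a medium on uninfected explants and add any protective compound along with the bacteria. This misjudges both the medium and the timing. Infection can roughly halve regeneration and increase the need for NAA, while tenoxicam helps only when given beforehand.

1. **Sow sterilised seed on medium with 50 µM tenoxicam.** This can lift shoot yield after infection by around 40%, possibly because defences are already lowered when the bacteria arrive.
2. **Keep tenoxicam out of subsequent media.** It offers no advantage during co-cultivation or shoot induction. Likewise, try any new additive at each of the three stages before abandoning it.
3. **Set NAA using inoculated explants.** Compare the customary level with several higher ones, leaving cytokinin unchanged, because the medium must suit infected tissue.
4. **Inoculate the excised cotyledons.** Dip the petioles for about two seconds at OD600 0.2, then co-cultivate at 23 °C for three days without light. These are practical settings that may not be optimal.
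5. **Induce shoots.** Use cytokinin, the chosen NAA, silver nitrate to counter ethylene, and an antibiotic to stop Agrobacterium overgrowth. Culture about ten explants per plate at 25 °C with 14 hours of light daily.
6. **Screen visually where possible.** RUBY shoots are red, and eYGFPuv shoots fluoresce under 365 nm light. With either marker, omit kanamycin and hygromycin to spare regeneration.
7. **Score at 25–30 days, then root and genotype positives.** Divide total and positive shoots separately by explant number. Label shoots by source, as those from one explant may not be independent.
8. **Verify the benefit in each cultivar.** Compare treated and solvent-grown seedlings, preferably in three replicates of 50 explants, with uninfected explants as a baseline. The evidence is narrow and concerns shoot numbers rather than independent lines. Recheck the timing for other crops or tissues.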